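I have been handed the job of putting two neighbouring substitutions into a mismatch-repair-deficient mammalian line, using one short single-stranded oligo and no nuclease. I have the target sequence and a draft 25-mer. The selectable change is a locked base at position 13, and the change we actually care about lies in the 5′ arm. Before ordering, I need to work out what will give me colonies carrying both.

Selection only guarantees me the centre. The annealed 5′ arm is apparently clipped by an endonuclease, so a plain oligo would mostly lose my outer change. Capping the end cannot stop an internal cut. Calling the outer position k, I will make the three linkages from k to k+3 phosphorothioate, running towards the selected base. I must not slide them inward, since that exposes bonds next to my mutation. The evidence covers one position at one locus, so I will sequence colonies from protected and plain versions before scaling up.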